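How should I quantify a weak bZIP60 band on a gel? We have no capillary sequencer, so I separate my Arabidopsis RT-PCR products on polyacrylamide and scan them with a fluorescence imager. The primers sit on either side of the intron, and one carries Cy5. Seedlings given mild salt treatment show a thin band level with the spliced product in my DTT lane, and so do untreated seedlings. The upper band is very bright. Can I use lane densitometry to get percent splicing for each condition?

You need genomic DNA lanes first. Amplifying unspliced bZIP60 can create a little product of spliced length, probably through its double hairpin. Because that happens during PCR, a gel inherits the problem just as a capillary does. The product's identity is not firmly established, so measure how much your own reactions make.

Set up several genomic DNA reactions with about as much unspliced template as your cDNA contains. Use the same master mix and cycling, and scan everything on one gel. Empty water lanes are no substitute, because the artifact needs template.

Next, check with template dilutions that both bands respond proportionally. If so, take the lower band's share of the combined signal as f for samples and b for genomic DNA. Percent splicing is 100 × (f − b) / (1 − b). Split any slower heteroduplex band equally between the forms.

If the upper band saturates whenever the lower is visible, calibrate against diluted spliced RNA processed like your samples, and report copies per microgram minus the genomic background. Either way, only call a condition positive when it exceeds the background mean by three standard deviations.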